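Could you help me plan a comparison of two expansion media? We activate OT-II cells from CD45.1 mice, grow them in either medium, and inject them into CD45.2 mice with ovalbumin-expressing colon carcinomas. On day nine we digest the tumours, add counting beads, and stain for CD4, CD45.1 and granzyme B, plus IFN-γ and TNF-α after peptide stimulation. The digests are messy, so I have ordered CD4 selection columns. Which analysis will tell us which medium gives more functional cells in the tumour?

Skip the columns and define your donors by CD45.1 alone, splitting them by CD4 afterwards. Within a week, activated tumour-specific cells can yield a large CD4-negative population with more granzyme and killing activity but less cytokine co-production. Selecting on CD4 would then understate numbers and cytotoxicity while inflating polyfunctionality. If the media produce different CD4-negative fractions, you could even rank them backwards.

Record each product's purity and CD4 expression before injection. At harvest, gate live singlets and then CD45.1, placing the boundary with tumours from mice given no cells. Use this entire population for your main comparison.

Next, measure the CD4-negative fraction in unstimulated aliquots, because peptide stimulation can itself lower CD4. Check that these cells carry TCRβ, respond to ovalbumin peptide, and lack CD8, B-cell, NK, myeloid and erythroid markers. Report counts, granzyme B and cytokines for each subset beside the totals.

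The evidence comes from one receptor specificity in mouse melanoma, so your carcinomas may differ. Those unstimulated aliquots will tell you for each medium.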